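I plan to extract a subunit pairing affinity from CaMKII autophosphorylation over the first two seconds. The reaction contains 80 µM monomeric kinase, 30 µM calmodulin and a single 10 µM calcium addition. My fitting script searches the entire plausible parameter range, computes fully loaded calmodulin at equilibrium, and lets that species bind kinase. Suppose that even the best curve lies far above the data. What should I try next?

A local minimum is unlikely, since you search the whole range. I would examine the step that your script treats as instantaneous. Assuming that binding has finished, when time and ligand are both short, can create active material that never has a chance to form. A fit then distorts downstream parameters to dispose of it.

Here the surplus would be fully loaded calmodulin, probably because scarce ions are scattered over many molecules, and the fast and slow lobes are seldom full together. Widening your search could give a convincing curve with a falsely weak pairing affinity.

In this regime, the equilibrium calculation can inflate simulated autophosphorylation 100-fold or more over lobe-resolved kinetics. Excluding partly loaded calmodulin from binding takes back only a factor of three or four.

Replace the loading step first. Follow nine calmodulin states by mass action, with zero to two ions on each lobe, and give each a kinase-bound counterpart. Conserve calcium and keep every binding cycle thermodynamically consistent. Set phosphorylation near 1 per second with full loading, and 10 to 20 times slower with one loaded lobe. Then refit the pairing affinity.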